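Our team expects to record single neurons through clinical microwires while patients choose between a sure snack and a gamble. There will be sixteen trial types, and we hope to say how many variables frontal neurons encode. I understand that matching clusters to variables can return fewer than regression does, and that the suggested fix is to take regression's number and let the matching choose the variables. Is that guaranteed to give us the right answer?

No. It is a sensible default, but your claim depends on the count, so it needs a check.

The effect is known in rhesus orbitofrontal cortex just after juice delivery. Maximising adjusted mutual information (AMI), with two-cluster solutions removed, selects around half as many variables as regression, and different ones. The methods agree at regression's count, but the true count is unknown, and they differ in pooling, stopping rules and possibly window. Correlated variables, session variation or AMI's penalty on extra variables may hide clusters, or fewer variables may really dominate that window. Human gambling data could behave differently.

I would proceed as follows.

1. Average task-related responses by trial type in one window. Pool only sessions with identical trial types and similar relative values, splitting bimodal groups and dropping outliers.
2. Centre responses and candidates, scale them to unit length, and add mirror images if either sign of encoding is possible.
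3. Obtain partitions U by spherical k-means at several cluster counts. Check silhouettes against responses shuffled within pool and trial type.
4. For every subset, form V by assigning responses to the nearest signed variable by cosine similarity. Note any variables forced to enter together.
5. Calculate AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with MI the mutual information, E[MI] its chance expectation and H entropy. Take a size-weighted average over pools.
6. Inspect the full grid and jackknife over pools. If you mirrored, disregard two-cluster peaks as a likely artefact.
7. Regress the same responses, adding variables while each explains at least another 5% of them.
8. Plant known variables in simulated responses matching your sixteen trial types, correlations, noise and session variability, and run both methods.

Should AMI undercount, try regression's number first. Should it recover the planted number, take a low real peak seriously and compare the methods within one window. Write up your number as a working count, with the best subset at every size beside the peak.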